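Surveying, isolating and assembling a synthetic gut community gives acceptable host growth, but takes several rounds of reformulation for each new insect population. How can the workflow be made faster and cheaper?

The biggest saving is to stop rebuilding the community for each population. Keep one frozen core set of strains, and survey and isolate only when it fails.

1. Bank sequenced isolates from your successful mixes, calibrate OD against CFU once per strain, and freeze single-use aliquots in 15 to 20% glycerol at −80 °C. Check counts after thawing.
2. Test each new population with the core mix at previously successful ratios, or otherwise equal CFU, alongside germ-free and native gut homogenate controls.
3. Set a pass mark beforehand, such as 90% of homogenate-fed growth with normal survival, and stop when you reach it.
4. If the core fails, test additions and omissions in parallel, using small replicate containers and an early readout such as larval size from photographs. Include a mix with less of any dominant strain, since hosts don't always correct poor ratios.
5. Isolate only what is missing, guided by batched DNA-based 16S surveys. Remove duplicate colonies by MALDI-TOF if available. Default to DNA for any new ratios too, because RNA profiles reflect ribosome content and can lead you to overdose one member. This may not matter in every insect, so check new ratios against the core mix.
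6. Confirm only the best one or two mixes through full development.

Keep diet, egg sterilisation and larval density fixed, since variation there can look like a formulation problem. Freeze homogenate in glycerol from each population on arrival, so you never have to recollect. If you only need good growth and not defined membership, that homogenate may itself be your cheapest inoculum.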